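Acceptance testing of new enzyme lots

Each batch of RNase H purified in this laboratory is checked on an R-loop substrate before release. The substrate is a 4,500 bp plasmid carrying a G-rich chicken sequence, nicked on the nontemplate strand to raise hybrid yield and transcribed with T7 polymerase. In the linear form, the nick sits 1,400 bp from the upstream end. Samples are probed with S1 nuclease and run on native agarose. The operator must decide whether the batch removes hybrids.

Never reject a batch because S1 still cuts this substrate. The displaced strand has a loose end and can pair with itself. Active RNase H may therefore leave an open template gap and make cleavage stronger.

1. Judge activity by loss of the S9.6 supershift, alongside a trusted lot. This reports hybrid removal whether or not the duplex re-forms.
2. Record the predicted DNA folding of the nontemplate strand beyond the nick. More stable folds suggest more forks, but there is no pass mark.
3. Verify nearly complete conversion to open circles, then linearize. Unnicked molecules dilute the signal, and unequal arms keep the products apart.
4. Titrate S1 on nicked, untranscribed DNA and select a dose that leaves it almost whole. Excess enzyme cuts across the nick itself.
5. Assemble nicked and unnicked sets, with and without transcription. Treat each with buffer, either enzyme singly, and both, so that every requirement for cleavage is tested.
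6. Start double digests with both enzymes at once, because gaps may close before a later addition. Sequential tests must include a range of delays and a simultaneous tube.
7. Mark the expected sizes. The upstream arm stops at the nick and gives a 1,400 bp band. The 3,100 bp downstream arm loses a variable hybrid length of roughly 100–200, so it smears around 2,900–3,000 bp.
8. Read the whole panel. Strong products should be confined to nicked, transcribed DNA given both enzymes, and much of that DNA should remain uncut. S1 alone should mostly eliminate the slow R-loop smear. Unnicked samples should show little fragmentation.
9. Investigate doubtful cases by atomic force microscopy, if available, looking for forks or blobs that survive only with a nick. Do not substitute bisulfite footprinting, since its signal can disappear without reannealing.

This behavior is known from one GC-skewed region, and the hairpin explanation is an inference. Establish the pattern for our insert with the trusted lot, since a poorly folding flap may reanneal and give no extra cleavage.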